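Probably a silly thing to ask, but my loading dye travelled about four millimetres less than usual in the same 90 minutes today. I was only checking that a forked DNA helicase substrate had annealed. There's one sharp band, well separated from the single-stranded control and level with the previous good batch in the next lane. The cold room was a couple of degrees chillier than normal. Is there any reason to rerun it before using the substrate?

No, go ahead and use it. One sharp band, level with your previous good batch and well separated from the single-stranded control, is just what you want from an annealing check.

A colder gel runs a little more slowly because the buffer is more viscous, and a couple of degrees can easily account for four millimetres. Your controls ran under the same conditions, so the comparison holds.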